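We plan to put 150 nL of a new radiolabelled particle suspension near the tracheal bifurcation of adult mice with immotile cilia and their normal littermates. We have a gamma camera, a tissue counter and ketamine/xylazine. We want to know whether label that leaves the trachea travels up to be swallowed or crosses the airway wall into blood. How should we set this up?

Best answer: Following clearance with one transporter disabled raises the possibility that another will stand in and have its work misattributed. Here, breathing can sustain around 80% of normal clearance without ciliary beating, and it is no constant background. People isolating ciliary transport therefore deposit tracer just after euthanasia at 37°C, and should verify the effect locally, since reports conflict.

That confusion matters only if your conclusion depends on which force moved the particles. You are asking where they go. Cilia and exhalation both carry material toward the throat, so whichever does the work, the destination is the same.

Use ordinary live imaging. Anesthetize the mice, keep them warm, deposit the suspension, and follow label through the throat and stomach, with early blood samples to look for direct absorption.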